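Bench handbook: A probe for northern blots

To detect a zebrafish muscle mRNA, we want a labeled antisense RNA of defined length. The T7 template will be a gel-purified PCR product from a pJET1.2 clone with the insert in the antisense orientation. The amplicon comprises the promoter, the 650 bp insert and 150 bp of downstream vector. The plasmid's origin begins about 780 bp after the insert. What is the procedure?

T7 transcription across a plasmid origin can give an extra RNA ending within it. This amplicon stops about 630 bp short of the origin, so it needs no redesign.

1. Amplify and gel-purify the product as planned, because the reverse primer defines the RNA's end.
2. Transcribe with the usual labeling mix to make the probe detectable.
3. Treat with DNase and clean up to remove template and free label.
4. Confirm integrity on the routine denaturing gel, then use the probe for hybridization.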